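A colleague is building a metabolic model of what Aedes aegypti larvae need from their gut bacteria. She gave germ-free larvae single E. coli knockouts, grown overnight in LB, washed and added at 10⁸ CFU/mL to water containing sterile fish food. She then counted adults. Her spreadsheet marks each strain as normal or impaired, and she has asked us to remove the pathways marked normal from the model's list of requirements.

Pruning now could delete pathways that matter. Larvae digest bacteria, and such a large inoculum probably supplies enough nutrients made in LB to hide a defect completely. She should first repeat every strain, especially those marked normal, from about 10³ CFU/mL, after checking that wild type works at that dose. Nearly all bacterial biomass will then be made on fish food. CFU counts in water and washed larvae will separate poor growth or colonization from poor metabolic support. The high dose remains useful for testing rescue, but cannot alone justify removing a pathway.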